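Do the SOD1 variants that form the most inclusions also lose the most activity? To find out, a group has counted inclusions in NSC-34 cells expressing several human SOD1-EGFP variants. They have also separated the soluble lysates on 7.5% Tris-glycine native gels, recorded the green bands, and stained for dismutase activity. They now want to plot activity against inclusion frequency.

**1. What is the usual calculation, and why does it fail?**

One would divide clearing by EGFP fluorescence, but endogenous mouse SOD1 runs too close to SOD1-EGFP here and contributes clearing of its own. Variants with little soluble fusion should be overestimated most. If those also form the most inclusions, a real relationship could disappear.

**2. Where should the activity values come from?**

They should come from SOD1-tdTomato, which migrates far enough from the host enzyme to measure. Scan and then stain a gel loaded within both signals' linear ranges. For the same fusion species in each lane, calculate (clearing − background) / fluorescence, excluding mouse SOD1. Plot this relative to that gel's wild type, noting dimer fractions separately. The inclusion counts can stay, since EGFP is suitable for imaging, as it is for denaturing immunoblots.

**3. What must be verified before plotting?**

Only qualitative observations in one system support the tag choice. Confirm that untransfected and inactive G85R-tdTomato lysates produce no clearing where the fusions migrate. If either does, change the acrylamide percentage or running time.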